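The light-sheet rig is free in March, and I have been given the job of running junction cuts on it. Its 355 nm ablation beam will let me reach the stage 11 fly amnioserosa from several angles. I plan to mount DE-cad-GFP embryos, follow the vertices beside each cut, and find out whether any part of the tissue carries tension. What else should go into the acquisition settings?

I need a nuclear channel. Amnioserosa junctions usually move toward a cut, and the occasional outward movement goes with cutting the nucleus underneath. That link is an observed correlation, without a deliberate comparison behind it, but it is reason enough to distrust junction-only movies. Light-sheet imaging will not stop my cutting beam from damaging things beyond its focus. I will add Histone-RFP, take stacks before and after each shot, and inspect every outward case for nuclear damage. Any that struck a nucleus will stay out of my evidence for junctional tension.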